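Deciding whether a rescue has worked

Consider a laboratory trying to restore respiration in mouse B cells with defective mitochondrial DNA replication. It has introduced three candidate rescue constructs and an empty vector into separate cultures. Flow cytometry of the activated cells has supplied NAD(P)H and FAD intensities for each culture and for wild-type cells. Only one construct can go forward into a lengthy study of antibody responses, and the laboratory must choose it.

The choice depends on knowing what an unrescued cell looks like. Since acute respiratory inhibition lowers the optical redox ratio, FAD/(NAD(P)H+FAD), it seems natural to pick the construct with the highest value. Doing so may select a failure. Chronically defective B cells can forgo almost the whole NAD(P)H increase that accompanies activation, while FAD is maintained or elevated. Their ratio then exceeds that of wild type, and a successful rescue would be expected to bring it down.

Assess the candidates as follows.

1. Include resting and activated cells of both genotypes to establish the normal NAD(P)H gain. Gate equivalent surface-marker subsets, with unrecombined cells in the same culture as internal controls where available.

2. Hold aliquots in media with and without glucose for 45–60 minutes, and acquire at one temperature.

3. Use 355 nm excitation, with a 450/50 filter for NAD(P)H and 560/40 for FAD. Verify that antibodies and vector reporters affect neither. Report both medians and their ratio.

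4. Take a baseline, add oligomycin titrated around 10 µM, and read until stable. This is the principal test, because a high ratio with little NAD(P)H response suggests that the defect persists.

5. Give a separate starved aliquot 10 mM glucose. An NAD(P)H rise with a falling ratio demonstrates glucose use, which can be strong even without rescue.

6. After oligomycin, add about 5 µM FCCP, which should undo the rise in respiring cells. If rotenone and antimycin A follow, at 1 µM each, read repeatedly, since mutants may briefly overshoot.

7. Measure oxygen consumption, as the ratio cannot rank genotypes.

Advance the construct that best restores the activation gain, the oligomycin response and oxygen use. The reversed baseline rests on little replication and is not found consistently across laboratories, so first check its direction and size in the empty-vector and wild-type cultures.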